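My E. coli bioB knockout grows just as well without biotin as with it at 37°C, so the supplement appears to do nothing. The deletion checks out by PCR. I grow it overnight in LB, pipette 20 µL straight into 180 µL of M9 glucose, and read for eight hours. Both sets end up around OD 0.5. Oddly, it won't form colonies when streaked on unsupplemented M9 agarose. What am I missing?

You're almost certainly carrying biotin over from the LB. Adding 20 µL to 180 µL makes each well 10% spent LB, and E. coli needs only nanomolar biotin. The cells also bring their own reserves, and a tenfold dilution of an overnight needs only a few doublings at most to reach your final OD. Forming a colony takes over twenty, so the agarose result is showing you the true phenotype.

Wash the cells two or three times in M9 salts, then grow them in biotin-free M9 glucose for about four to six hours to run down their reserves. Dilute to OD600 0.001 to 0.005 in fresh medium with and without biotin (100 nM is plenty), and read for 24 hours at 37°C. Include the parent strain in both media, plus uninoculated blanks. The unsupplemented knockout should stall early while the supplemented one grows well. Put the biotin wells apart from the others and change tips, because tiny splashes are enough to rescue growth.

If it still grows, passage it 1:100 into biotin-free medium again. Growth that fades was residual carryover, while growth that persists suggests biotin in the liquid medium or glassware. In that case, use fresh components and disposable plastic, leave out casamino acids and vitamin mixes, and streak the grown wells on unsupplemented M9 agarose to check for a contaminant.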